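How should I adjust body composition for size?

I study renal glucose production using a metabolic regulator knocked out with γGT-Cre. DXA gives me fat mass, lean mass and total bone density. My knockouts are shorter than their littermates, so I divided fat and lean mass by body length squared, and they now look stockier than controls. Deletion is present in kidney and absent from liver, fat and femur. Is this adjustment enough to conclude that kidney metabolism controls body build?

Your denominator is largely a measurement of the spine, yet the only bone you genotyped came from a leg. γGT-Cre can be active in the spine with no excision detectable in long bone. These structures have separate embryonic origins, and even fleeting Cre expression leaves lasting deletion. Malformed vertebrae could therefore shorten your mice, inflate both indices and bias DXA density in either direction. I would proceed in this order.

First and most important, extend the PCR to lumbosacral and tail vertebrae, with spinal cord in its own tube if you can manage it. Run kidney cortex, long bone, gut and endocrine glands alongside. Use several animals, including any crooked ones. Ear or muscle is the right germline check, since tail may carry regional deletion.

Next, look at the anatomy. Record tail shape from birth, X-ray backs regardless of appearance, and tabulate wedging, fusion and curling by genotype. Localized defects present at birth point toward development, particularly if your regulator is known to cause them when lost from nerve or bone.

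Then split the measurements into limb, spine and whole body. With a positive spine, total density and anything divided by body length are suspect. Length and density in excision-negative limbs, with mineral and hormone assays, are a sounder test of systemic action.

Follow up spinal excision with a reporter cross, examining embryos and adults, and ask whether the labeled cells express the regulator. If they never do, the deletion may not matter.

Finally, try an unrelated or adult-induced proximal tubule Cre. Normal length despite an equal renal defect argues for an extrarenal or developmental cause. If your knockouts are null/flox, add Cre-negative null/flox littermates.

This concern rests on a single floxed gene, with the responsible cells unidentified, and a real kidney effect may also be present. Until you have sampled spine, name the tissues you tested and say that axial deletion remains possible.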